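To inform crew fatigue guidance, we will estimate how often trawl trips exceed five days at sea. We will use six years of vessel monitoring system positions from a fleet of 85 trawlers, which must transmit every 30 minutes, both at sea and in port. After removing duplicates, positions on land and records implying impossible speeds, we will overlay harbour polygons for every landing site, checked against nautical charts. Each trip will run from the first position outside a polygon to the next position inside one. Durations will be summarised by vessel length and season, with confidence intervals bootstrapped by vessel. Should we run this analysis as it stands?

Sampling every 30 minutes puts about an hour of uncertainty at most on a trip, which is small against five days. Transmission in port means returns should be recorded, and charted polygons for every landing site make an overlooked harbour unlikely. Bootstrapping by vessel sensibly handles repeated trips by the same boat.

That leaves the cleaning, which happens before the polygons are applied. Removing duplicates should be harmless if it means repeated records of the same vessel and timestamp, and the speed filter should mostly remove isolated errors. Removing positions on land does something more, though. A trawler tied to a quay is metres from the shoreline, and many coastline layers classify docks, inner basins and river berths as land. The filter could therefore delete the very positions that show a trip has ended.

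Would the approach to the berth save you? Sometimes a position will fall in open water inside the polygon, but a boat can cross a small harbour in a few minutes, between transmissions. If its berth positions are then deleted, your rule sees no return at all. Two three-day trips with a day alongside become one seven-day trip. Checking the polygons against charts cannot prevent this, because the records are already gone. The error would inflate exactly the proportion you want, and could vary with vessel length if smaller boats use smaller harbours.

Exempting harbour positions from the land filter fixes that, but only if they were transmitted. Can I rely on the mandate? The design cannot tell me, but there is limited experimental evidence that units fall silent in port even where transmission is compulsory. A sizeable minority of trips can lack an in-port record at one end, so polygons alone would still merge or mistime trips and overstate the share beyond five days.

I would not run it as it stands. Keep the harbour positions, tabulate gaps near each port, and recover the hidden calls. For each gap, add the distances to port from the positions before and after it, divide by transit speed, and subtract that travel time from the gap. Split the trip if the vessel vanished inbound, reappeared outbound and had time left for a stop. A boat silent for twelve hours, five nautical miles out on each side and steaming at ten knots, has eleven hours to spare.

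End the first trip at the last position's time plus travel time to the dock, and work backwards likewise for the next departure. Cutting at the gap's midpoint would count rest ashore as time at sea. Tune the thresholds for each port against landing records, then calculate the proportion over five days.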